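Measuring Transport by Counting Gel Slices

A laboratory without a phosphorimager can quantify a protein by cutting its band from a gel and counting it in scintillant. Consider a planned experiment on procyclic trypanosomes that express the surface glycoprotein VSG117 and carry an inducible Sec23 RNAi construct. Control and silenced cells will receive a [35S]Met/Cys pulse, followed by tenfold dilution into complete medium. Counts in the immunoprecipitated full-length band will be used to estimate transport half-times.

With dilution alone, labeled VSG in these cells increases for about half an hour, obscuring early loss however the band is counted. The best bet is that ribosomes are still using radioactive amino acids. Cycloheximide given as the chase begins removes the masking and lets half-times be fitted. A final concentration between 10 and 100 µg/mL is a reasonable first try, confirmed when early VSG counts from cells plus medium show no gain. Prepare the diluent with the drug for both the control and the silenced culture.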